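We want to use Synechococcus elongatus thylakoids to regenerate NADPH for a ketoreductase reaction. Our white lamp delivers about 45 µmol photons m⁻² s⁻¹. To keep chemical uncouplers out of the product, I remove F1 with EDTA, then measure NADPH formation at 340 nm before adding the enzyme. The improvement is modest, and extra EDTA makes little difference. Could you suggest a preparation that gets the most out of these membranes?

Strip thoroughly, then add purified phycobilisomes back. EDTA detaches these antennae together with F1, so under your lamp poorer light capture offsets much of the uncoupling. Expect roughly a third more NADPH from stripping alone, but about double with antennae restored.

1. Prepare the antennae first, in 0.8 M potassium phosphate, pH 7.0, at 20 °C. Give lysate 30 minutes in 2% Triton X-100, clarify, and spin through a 0.25–2 M sucrose step gradient (150,000 × g, 16 hours). Recover the blue band between 0.75 and 1.0 M.

2. Quantify them in mg/mL. Phycocyanin equals (A615 − 0.474 × A652)/5.34, and allophycocyanin equals (A652 − 0.208 × A615)/5.09.

3. Bring membranes to 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Add 10 mM EDTA for one hour at 4 °C, then sonicate on ice in six 30-second bursts at 50% duty.

4. Wash twice (150,000 × g, one hour), using 10 mM MgCl₂ instead of EDTA from now on.

5. Reconstitute stripped and unstripped membranes alike. Each milliliter needs 5 µg chlorophyll and phycobilisomes supplying about 18 µg phycocyanin and 9 µg allophycocyanin. After 20 minutes in darkness at room temperature, pellet and discard the unbound antennae.

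6. Record A340 at 30 °C against a dark control, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. Ferredoxin becomes inhibitory at 20 µM.

7. Raise the antenna dose until activity levels off. Aim for the rate of reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP, omitting FCCP for your coupled baseline. Immunoblot for F1 and phycobiliproteins. A persistent gap suggests residual F1 or other damage.

These amounts rest on Synechocystis at one light intensity, so let the FCCP comparison confirm them for your strain. Less EDTA may suffice.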